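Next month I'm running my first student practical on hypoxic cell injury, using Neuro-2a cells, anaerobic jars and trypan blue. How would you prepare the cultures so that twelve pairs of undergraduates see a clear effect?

Remove glucose as well as oxygen, because Neuro-2a cells in full medium can survive overnight in a jar.

1. Pilot 6, 16 and 24 h exposures in your actual jars, aiming for 40 to 60% death.
2. Two days ahead, seed 300,000 cells per 35 mm dish, allowing three dishes per pair plus spares.
3. At your chosen time, rinse gently and set up complete medium in air, glucose-free DMEM in air, and glucose-free DMEM in the jar.
4. Use fresh sachets, indicator strips and damp tissue, at 37 °C. Add 25 mM HEPES throughout to limit acidification from sachet CO2.
5. Have students pipette the cells off into their existing medium, so dead floaters are counted, and read within five minutes of adding trypan blue.

For hypoxia alone, allow about 48 h and keep 10% serum, since starved cells may spend less ATP and escape injury. This varies between lines, so pilot with and without serum.

Keep a live and heat-killed mixture as backup.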